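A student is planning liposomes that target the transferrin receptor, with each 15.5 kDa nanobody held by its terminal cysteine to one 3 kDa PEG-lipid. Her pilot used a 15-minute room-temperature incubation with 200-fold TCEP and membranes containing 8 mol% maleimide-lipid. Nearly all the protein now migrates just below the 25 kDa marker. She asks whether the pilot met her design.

Start by counting sulfurs. With its disulfide intact, the nanobody offers one thiol, giving 15.5 + 3 = 18.5 kDa. If TCEP opens that buried bond, it offers three, giving 15.5 + 9 = 24.5 kDa. Her band fits the second case despite the excellent yield, although confirmation needs mass spectrometry.

Extra anchors require both exposed thiols and nearby maleimides, so she should limit both. She should reduce on ice for 15 minutes, or at room temperature for 5, desalt promptly, and swap half the maleimide-lipid for methoxy-PEG-lipid. Success means mostly 18.5 kDa product with little uncoupled protein.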